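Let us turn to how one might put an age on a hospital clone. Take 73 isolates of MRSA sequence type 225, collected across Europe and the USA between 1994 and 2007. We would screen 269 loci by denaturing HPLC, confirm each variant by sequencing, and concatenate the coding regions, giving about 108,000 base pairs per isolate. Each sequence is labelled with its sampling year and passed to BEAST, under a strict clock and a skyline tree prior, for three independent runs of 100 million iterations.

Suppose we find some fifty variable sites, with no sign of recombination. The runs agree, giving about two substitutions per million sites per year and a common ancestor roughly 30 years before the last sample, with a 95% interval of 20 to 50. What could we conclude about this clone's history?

Let's check whether the clock ticks fast enough to read. Two substitutions per million sites per year, across 108,000 bases, gives roughly 0.2 per lineage annually. We therefore expect about three over our 13 sampling years, and six or seven since the ancestor. Fifty variable sites occupy only 0.05% of the sequence, so saturation is negligible.

Could the priors be supplying the age? Agreement between runs only shows convergence. But prior dominance would be expected if sampling spanned much less than one substitution per lineage, or a sliver of the tree's depth. We have several substitutions and roughly 40% of that depth. Shared ancestry limits the information, as the broad interval reflects, and the rate is typical for Staphylococcus aureus. Shuffling the dates and running without sequence data should confirm the signal.

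We can conclude that these isolates probably descend from an ancestor around 1977, plausibly between 1957 and 1987. This is a young clone that reached both continents within decades, evolving measurably as it spread. The date belongs to the sampled isolates' common ancestor, and need not mark when the lineage acquired methicillin resistance or entered hospitals.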